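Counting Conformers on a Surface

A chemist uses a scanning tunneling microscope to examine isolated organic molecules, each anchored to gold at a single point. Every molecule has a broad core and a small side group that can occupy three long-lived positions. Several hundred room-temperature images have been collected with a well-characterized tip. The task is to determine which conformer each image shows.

The customary solution, matching whole images to static templates, can choose wrong conformers because motion between scan lines roughens the outline, which then outweighs the side group. Knowing the tip and limiting tilt cannot remove this distortion. Instead, simulate each conformer line by line, randomly perturbing its pose for every line, until the simulations span the observed raggedness. Train a network to classify these images and recover their clean counterparts. Assign the conformer first, then fit only its orientation to the denoised image. Because this approach is borrowed from AFM, validate it on independently simulated distorted scans.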